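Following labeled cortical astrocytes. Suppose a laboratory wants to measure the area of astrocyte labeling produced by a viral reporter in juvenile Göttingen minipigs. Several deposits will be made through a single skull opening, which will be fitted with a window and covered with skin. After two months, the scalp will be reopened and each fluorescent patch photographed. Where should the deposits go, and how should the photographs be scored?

Each photograph records only the cortex still exposed at reopening. In young Yucatan minipigs, lateral injection sites end up under bone within 1–3.5 months, while medial sites stay visible. Evenly spread deposits can therefore yield false blanks. Observations are limited, the cause is unsettled, and Göttingen animals need their own check.

Place deposits toward the midline side, avoiding the sagittal sinus and cortical vessels, and map them against those vessels. At reopening, locate each one. Where bone covers a deposit, extend the opening and resecure the window before measuring its area or scoring it as negative.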